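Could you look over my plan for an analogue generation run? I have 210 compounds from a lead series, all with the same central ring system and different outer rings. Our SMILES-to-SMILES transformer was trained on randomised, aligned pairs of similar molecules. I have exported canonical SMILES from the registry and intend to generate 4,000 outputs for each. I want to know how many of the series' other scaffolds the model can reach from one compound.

Rewrite the inputs so that each begins with the shared core. Aligned training pairs often start identically, so a left-to-right model probably learns to copy the beginning and edit what follows. Canonical strings often start in a substituent, protecting an outer ring while exposing your core. Reordering can raise sampled recall severalfold.

Match the core with a substructure query, shuffle atoms with RDKit's RenumberAtoms, and write SMILES with canonical=False. Use _smilesAtomOutputOrder to keep one string per compound that opens with the core, or completes it soonest. Merely rooting at a core atom lets the string wander off early.

Sample at temperature 1.2. Forcing the opening core tokens as the decoder's prefix may add a little more, provided they leave your variable positions open.

For each input, calculate the fraction of known Bemis–Murcko scaffolds recovered, excluding its own from both counts, and then average. The evidence is thin, so first confirm on a few compounds that core retention and recall beat canonical and randomly rooted inputs.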